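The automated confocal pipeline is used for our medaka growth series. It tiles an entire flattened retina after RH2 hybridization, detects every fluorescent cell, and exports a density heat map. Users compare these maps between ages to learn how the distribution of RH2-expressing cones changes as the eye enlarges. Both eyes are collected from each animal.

1. Send one fixed retina per animal to the scanner unhybridized. Hybridization apparently pulls off patches of photoreceptors, and even an exhaustive scan cannot detect cells that have gone. The gaps could pass for developmental change.

2. Overlay fluorescence and transmitted-light tiles from the hybridized partner at every age. Score positive members per intact double cone across the retina, because expression may change with growth.

3. Where that number is constant, detect pairs by outline in the unhybridized scan. Check some tiles by hand, since software may split one pair into two objects.

4. Build the heat map from these detections. RH2 density is pairs per mm² multiplied by positive members per pair, so it no longer depends on cells surviving hybridization.

5. Divide the fluorescence map by this map, matching regions between eyes. Support for the loss explanation is limited, and no standard correction exists. Review low ratios in transmitted light, and bear in mind that shrinkage inflates them.

6. Retain fluorescence maps for expression restricted to a subset of indistinguishable cones, which outlines cannot reveal. Replicate across animals and describe the values as probably too low.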